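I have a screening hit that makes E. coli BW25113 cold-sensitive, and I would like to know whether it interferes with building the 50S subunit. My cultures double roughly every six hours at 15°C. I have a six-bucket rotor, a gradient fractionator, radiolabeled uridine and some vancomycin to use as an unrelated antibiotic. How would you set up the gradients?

Most people would treat for one doubling and call any 40S peak a precursor. However, vancomycin itself can produce one by then, perhaps through lysis. Evidence for this is sparse, so watch your own control.

Add label with the treatment, and sample hit, vehicle, vancomycin and chloramphenicol cultures at five minutes, one hour and six hours. If vancomycin gains a peak or turbidity falls, use earlier samples. Accept a precursor when it appears early, carries immature rRNA and assembly factors, and matures after washout into 1000-fold excess unlabeled uridine.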